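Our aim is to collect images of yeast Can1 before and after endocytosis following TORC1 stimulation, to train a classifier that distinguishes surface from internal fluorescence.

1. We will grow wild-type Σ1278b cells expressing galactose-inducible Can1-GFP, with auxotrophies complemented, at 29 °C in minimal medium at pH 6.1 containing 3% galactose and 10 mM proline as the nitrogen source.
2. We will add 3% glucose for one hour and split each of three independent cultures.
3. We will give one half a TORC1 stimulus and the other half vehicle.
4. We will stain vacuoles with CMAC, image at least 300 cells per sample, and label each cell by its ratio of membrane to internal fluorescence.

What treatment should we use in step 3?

Growth on proline keeps TORC1 activity low and Npr1 active, which restrains the arrestin adaptors and leaves Can1 at the surface. My first thought is ammonium, since Σ1278b responds well to it and it efficiently removes Gap1. But releasing the adaptors is only part of what Can1 needs. Art1 recognises a region exposed when the permease transports its substrate, so ammonium could stimulate TORC1 and still leave much of Can1 on the membrane. I would not expect a higher concentration to supply that missing change in shape.

Cycloheximide can also activate TORC1 and drive Can1 internalisation, but it stops translation and growth, giving the classifier other differences to learn. Arginine seems better suited, because its uptake stimulates TORC1 while its transport exposes Can1 to Art1. The strain is wild type with its auxotrophies complemented, so I see no need for amino acid supplements that might trigger this early.

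That leaves how much and how long. Can1 has micromolar affinity for arginine, so a few millimolar should saturate it and last through the incubation. Time matters more. After half an hour, I would expect many cells to show a mixture of rim and endosomal signal, with the vacuole dominating by two to three hours. Could waiting that long erase the internal signal? GFP resists vacuolar proteases fairly well, so it should remain visible, although acidity dims it. Once the surface has cleared, however, further waiting only dilutes and degrades a pool that is no longer being replenished.

The hour in glucose should let most newly made Can1 leave the secretory pathway, so I am not worried about mistaking that for endocytosis. CMAC identifies the vacuole, and labelling each cell by its own ratio accommodates cells that respond poorly. Arginine's dual action would complicate a claim about TORC1 alone, but it does no harm to a set of training images.

I would use 5 mM L-arginine for about two hours at 29 °C, against an equal volume of water, with glucose still present in both halves. I am fairly confident that this will provide both classes with the rest of the outline unchanged.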